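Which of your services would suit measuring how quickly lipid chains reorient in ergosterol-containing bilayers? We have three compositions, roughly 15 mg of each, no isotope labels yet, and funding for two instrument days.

Spin-label EPR is the service to ask for. Continuous-wave X-band spectra are sensitive to reorientation over roughly 0.1 to tens of nanoseconds, need no isotopes and would use only a few milligrams of each mixture. The compromise is that you measure a probe's motion, which can differ from the lipids' in both rate and response to sterol. In fluid DPPC, cholesterol can slow an upper-chain label while the unlabelled chain gains order with little change in correlation time. Evidence on this is mixed and ergosterol may differ, so check any slowdown by NMR relaxation before attributing it to the lipids.

I would use the two days like this:

1. Beforehand, buy 5-doxyl and 14- or 16-doxyl PC to sample the upper chain and bilayer centre. Mix each separately at 0.5 to 1 mol% with about 1 mg of lipid, dry thoroughly and hydrate in about 50 µL of buffer above the melting transition. Use fresh ergosterol and protect it from light and air, as it oxidises readily.
2. On day one, measure all six samples at your main temperature, deoxygenated if possible. Start with a 100 to 120 G sweep, a few milliwatts and 1 G modulation, reducing it for narrow lines.
3. On day two, run independent preparations, then add two more temperatures as time allows.
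4. Fit the spectra with a slow-motion model that includes ordering, since sterols can change both the range and the speed of motion. Request this analysis when booking, because simple linewidth formulas confuse the two.

If you need probe-free measurements, choose natural-abundance carbon-13 solid-state NMR, combining relaxation rates with C–H order parameters. It would take most of each sample, many mid-chain signals overlap, and two days would be tight for three compositions. Deuterium NMR relaxation gives cleaner chain information, but needs new samples containing deuterated lipid, so it makes a better follow-up. Time-resolved DPH anisotropy is useful if material becomes scarce, though it gives little depth resolution.

Please send the lipid identities, ergosterol percentages and target temperature with your request, so that availability and conditions can be confirmed. If none of the three is sterol-free, make that control too.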